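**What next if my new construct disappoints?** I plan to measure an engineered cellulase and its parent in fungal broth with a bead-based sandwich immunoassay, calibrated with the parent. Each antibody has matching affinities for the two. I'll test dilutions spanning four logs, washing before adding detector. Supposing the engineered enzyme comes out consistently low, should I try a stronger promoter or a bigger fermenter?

**Best answer:** People will suggest the high-dose hook effect, but your wash and wide dilution range cover that.

Notice instead that you're using one molecule as the yardstick for another. Anything a detector sees less efficiently will appear scarce. Brain tissue that is negative with a sensitive metal stain often contains metal by mass spectrometry, probably because the stain reveals only some chemical forms. If your antibody pair underreports the engineered enzyme, you could spend months fixing an adequate yield.

In plate ELISAs, a roughly fourfold error can coexist with matching affinities and linear dilutions, possibly because being captured alters the protein where the second antibody binds. On beads this is only a suspicion, with no predictable direction, but test it first.

Purify both enzymes from your fungus, measure them by A280, and titrate them in blank broth in one run. Divide apparent by known concentration. If that ratio departs from one beyond your tolerance, give the engineered enzyme its own standard. Change production only if it still reads low.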